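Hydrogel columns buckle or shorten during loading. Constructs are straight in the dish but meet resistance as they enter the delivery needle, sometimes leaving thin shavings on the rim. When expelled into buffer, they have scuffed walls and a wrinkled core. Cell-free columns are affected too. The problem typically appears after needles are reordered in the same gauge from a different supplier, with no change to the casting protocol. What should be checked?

Check the new needles' actual inner diameter first. Gauge specifies the outer diameter, so a change from thin-wall to regular-wall tubing can leave the bore too narrow. An oversized column then scrapes on the rim and compresses as it enters, which explains the shavings and wrinkling, with or without cells.

Compare both suppliers' specifications, then measure old and new needles end-on under a microscope or with pin gauges. Measure several columns after equilibration in loading buffer too. As a starting point, choose a bore about 10 to 20 percent wider than your largest column.

If the bores match, inspect the entrance for burrs, a rolled lip or a different bevel. Scraping along one side suggests a burr, while scuffing all round suggests a tight fit. Drag that increases with loaded length despite adequate clearance points to a rougher or uncoated interior. Loading cell-free columns from one batch into both needle types will quickly confirm that the needle is responsible.

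The simplest fix is to reorder the original needle or a thin-wall equivalent, specifying inner diameter and a deburred tip. Otherwise, use the next larger needle and accept a wider track, or cast narrower columns if the core allows it. Prewet the bore and draw columns in slowly while submerged, and discard any that have buckled.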